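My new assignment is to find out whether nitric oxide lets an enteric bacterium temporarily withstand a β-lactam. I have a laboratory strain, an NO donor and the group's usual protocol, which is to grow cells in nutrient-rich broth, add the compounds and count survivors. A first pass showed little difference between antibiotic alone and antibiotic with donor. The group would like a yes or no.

A "no" would only cover that broth. A metabolically flexible cell may keep its membrane energized while NO blocks its oxidases, and that energy appears to support killing. Even a large dose doesn't prove I've removed it.

The most useful next experiment is therefore the same dose in minimal salts with 0.4% glucose, beside the broth, using exponential cells grown in each at equal density and aeration. I need untreated, single-agent and combined samples, with good antibiotic killing and a nonlethal donor. I'll express survival as final over initial CFU, then take log10 of the combined-to-antibiotic survival ratio.

I also want proof that I can detect protection, so I'll include a nonlethal uncoupler, starting near 50 µM CCCP, with and without antibiotic. To see what NO actually does, I'll measure potential at 15 minutes with 1 µM DiSC3(5), supplying a matching energy source and comparing against untreated and depolarized cells.

Support for this is limited to imipenem in E. coli and Salmonella. If my cells die despite deep, lasting depolarization, I'll doubt the mechanism here.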